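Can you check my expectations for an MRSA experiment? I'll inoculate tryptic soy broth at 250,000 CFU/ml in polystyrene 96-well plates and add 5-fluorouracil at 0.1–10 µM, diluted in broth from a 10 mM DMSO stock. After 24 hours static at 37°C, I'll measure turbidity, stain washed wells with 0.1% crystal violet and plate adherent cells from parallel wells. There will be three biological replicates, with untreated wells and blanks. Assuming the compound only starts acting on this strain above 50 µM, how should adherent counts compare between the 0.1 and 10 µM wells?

Besides the drug, the main difference between those wells is the solvent. Diluting a 10 mM stock to 10 µM leaves 0.1% DMSO, while 0.1 µM leaves 0.001%. That hundredfold difference doesn't cancel, and untreated wells don't control for it. However, DMSO generally needs to reach the percent range to suppress staphylococcal growth appreciably, and any biofilm effect at 0.1% is likely to be smaller than the scatter from washing and plating. The accompanying dilution of the broth is negligible too.

The other possible difference is position, since a dose series can put one extreme in edge wells that evaporate faster. Your top dose is at least fivefold below the assumed threshold, so a well would have to lose about 80% of its volume to reach it, far beyond what a lidded plate should lose in 24 hours. Smaller edge effects on attachment are easily avoided by using the inner wells.

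On your assumption, you should expect essentially the same adherent counts at 0.1 and 10 µM, both matching untreated wells, with no dose trend in turbidity or crystal violet either. As a rough guide, differences of up to about twofold can arise from recovering and dispersing adherent cells. Matching all wells to 0.1% DMSO would be tidy, but it shouldn't change that result. If you want to see the drug act, you'll need to extend the range above 50 µM, with matched vehicle controls.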